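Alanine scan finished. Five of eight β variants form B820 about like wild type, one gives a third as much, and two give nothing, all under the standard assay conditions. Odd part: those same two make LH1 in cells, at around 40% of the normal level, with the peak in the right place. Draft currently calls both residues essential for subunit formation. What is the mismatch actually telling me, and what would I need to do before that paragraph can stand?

The mismatch most likely means that both residues stabilize the isolated B820 subunit but are not essential for LH1 assembly. In detergent, B820 depends on a few interactions, so losing one can make it undetectable. In cells, high local concentration, ring contacts and any carotenoid or reaction center present can compensate. The normal peak suggests a largely intact pigment site, while the 40% level could reflect poorer assembly, expression or stability.

The main alternative is that those two peptide preparations are bad. I would work in this order:

1. Check their mass, purity, concentration and solubility, then repeat with fresh preparations alongside wild type. If B820 appears, the original result was a preparation problem.

2. Chill the reconstitutions overnight with wild-type α, after diluting the octyl glucoside to about 0.6%. A normal LH1 band would show that the peptides can assemble even though B820 does not accumulate, reproducing your result in cells.

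3. Push B820 formation with five to ten times more peptide and pigment, trying roughly 0.7 to 0.9% detergent. If your buffer contains phosphate or added salt, also try 50 mM Tris at pH 8.5 without salt. Your variants may not be salt sensitive, but an ionic strength that wild type tolerates can push weak assembly below detection. Include a pigment-only control, since aggregated bacteriochlorophyll also absorbs in the near infrared. Estimate an apparent association constant if B820 appears, or an upper limit if it does not. Include the variant that gives a third as much, as it shows that you can measure weakened association.

4. If neither approach works, titrate detergent into mutant and wild-type LH1 from cells, ideally carotenoid-free. Conversion straight to the band near 777 nm, where wild type gives B820, supports an unstable subunit independently of your peptide preparations.

Drop "essential" either way, and state the buffer. Once the peptides check out, you could write: "Neither variant formed detectable B820 under standard conditions, although both produced LH1 in vivo at approximately 40% of the wild-type level with an unchanged absorption maximum. These residues therefore appear to stabilize the isolated subunit but are not individually required for LH1 assembly."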